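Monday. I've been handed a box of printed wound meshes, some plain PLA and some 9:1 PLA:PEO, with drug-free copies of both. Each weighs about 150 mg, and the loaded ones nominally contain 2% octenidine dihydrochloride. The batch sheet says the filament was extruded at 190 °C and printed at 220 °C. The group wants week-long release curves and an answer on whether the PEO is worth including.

My first thought was water, since the powder dissolves in it. But this drug has been heated twice, and 220 °C can leave it sparingly soluble though still antimicrobial. Water could show almost nothing for both meshes even if the blend can release most of its load. I need to build the test around the heated drug.

First I'll put some powder through the extrusion conditions, followed by five minutes at 220 °C. I'll mix 20 g Tween 20 with 980 g water and measure that powder's solubility in it at 37 °C. The evidence is thin, and HCl loss is only a proposed explanation, so I'll also compare heated and unheated powder in water.

The volume must be at least 3 × drug load / heated-drug solubility. With about 3 mg per mesh, my starting 20 mL works only if solubility reaches 0.45 mg/mL. Otherwise I'll increase the volume. I'll assay spare meshes for their actual content.

Each weighed mesh will shake at 100 rpm and 37 °C. I'll withdraw 1 mL at 1, 2, 4, 8, 24, 48, 72, 96 and 168 hours, replacing it with warm medium. Parallel sets go into water and simulated wound fluid, since Tween probably exaggerates what a wound would receive.

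I'll read at 280 nm with standards in each medium and the drug-free meshes as blanks, because the media can absorb too. If I switch to HPLC, I must confirm that heated and unheated drug give matching peaks.

The released fraction is (CₙV + vΣCᵢ)/M, with Cₙ the current concentration, V the vessel volume, v the sample volume, ΣCᵢ the sum of earlier concentrations and M the measured content.

Finally, I'll extract the spent meshes to close the mass balance. High release only in Tween would implicate the medium, although wetting may contribute. Low release everywhere, with the drug recovered, would implicate the polymer. Neither would prove a mesh inactive.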